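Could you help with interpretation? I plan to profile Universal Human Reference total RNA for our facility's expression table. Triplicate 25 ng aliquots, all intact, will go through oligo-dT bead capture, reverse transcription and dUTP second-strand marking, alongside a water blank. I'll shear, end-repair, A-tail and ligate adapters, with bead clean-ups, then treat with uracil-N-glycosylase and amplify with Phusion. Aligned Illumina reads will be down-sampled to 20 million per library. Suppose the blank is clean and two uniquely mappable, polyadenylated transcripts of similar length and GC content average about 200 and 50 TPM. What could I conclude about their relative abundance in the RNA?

My first thought is whether 25 ng leaves enough molecules to count. If roughly 1 to 3% is polyadenylated RNA, I have 0.25 to 0.75 ng, or around 500 million molecules at an average length of 2 kb. Transcripts at 200 and 50 TPM would then start with roughly 100,000 and 25,000 copies per aliquot.

Capture, reverse transcription, shearing, ligation and clean-ups will all lose material. Even if only 1% of the transcripts ended up represented, I would retain about 1,000 and 250 copies, giving roughly 7% sampling error on the ratio in one library. To make a fourfold difference doubtful, recovery would have to fall to a few tens of molecules or fewer, which is unlikely and would show as severe duplication and scattered triplicates. For average-length transcripts, 20 million reads gives roughly 4,000 and 1,000 reads, adding only about 3 to 4% counting error. The library may contain many duplicates, and rare transcripts may suffer, but these two are comfortably abundant.

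I also wonder about selective recovery and amplification, since a consistent bias would repeat across the triplicates. Erasing the difference would take a fourfold preference, equivalent to about 10% greater amplification in each of 15 cycles. With similar length and GC content, intact RNA and signal averaged over many sheared fragments, I would expect a much smaller effect. Differences in poly(A) capture or priming could shift the ratio modestly, but nothing here suggests a large one. Removing the uracil-marked strand before Phusion amplification is the intended route to strand specificity and treats both transcripts alike.

I would conclude that the first transcript is about four times as abundant as the second, in molecules, in this reference RNA. TPM already accounts for length, so you can enter 200 and 50 in the table as relative abundances, treating the fourfold ratio as approximate.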